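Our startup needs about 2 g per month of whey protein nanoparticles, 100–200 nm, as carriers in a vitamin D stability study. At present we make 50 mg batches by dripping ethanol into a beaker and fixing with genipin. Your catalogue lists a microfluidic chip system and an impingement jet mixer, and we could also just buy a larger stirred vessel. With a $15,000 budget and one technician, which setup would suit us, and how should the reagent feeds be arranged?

Buy a modestly larger stirred vessel and a good pump. Your 2 g is only four batches of about 700 mg a month at 70 to 75% recovery, which one technician can manage using your existing chemistry.

I would get a covered 500 mL glass vessel with baffles, an overhead stirrer and an ethanol-compatible metering pump, allowing roughly $3,000 to $5,000. Keep your present protein concentration, pH and solvent ratio. As a typical example, 35 mL of filtered whey protein isolate at 20 mg/mL, in low salt at pH 8 to 9, takes about 140 mL of ethanol. Choose a vessel narrow enough that the starting volume covers the impeller, or drop to 250 mL.

Start with the protein in the vessel and feed ethanol through narrow tubing ending near the impeller, at around 400 to 600 rpm without drawing in air. Match your current addition time, which means about 14 mL/min for 10 minutes. Add genipin separately, 10 to 15 minutes after the ethanol, at your existing ratio and curing time. Premixing it with the protein starts crosslinking before particles form. Try 250 mg first, and if the size rises, reduce the protein concentration or raise the pH slightly.

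If you load vitamin D during formation, put it in the ethanol feed and exclude light and air. Measure loading after washing, because much of it can stay dissolved in the ethanol. Loading washed particles from a small volume of concentrated stock may retain more.

Washing will probably be your bottleneck, so reserve $4,000 to $6,000 for a small tangential flow filtration setup with a 100 to 300 kDa membrane.

The jet mixer becomes worthwhile if size stays inconsistent or demand reaches tens of grams. Feed protein and ethanol separately, and add genipin in the collection vessel. The chip is better for screening small formulations, as protein fouling makes routine production tedious.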